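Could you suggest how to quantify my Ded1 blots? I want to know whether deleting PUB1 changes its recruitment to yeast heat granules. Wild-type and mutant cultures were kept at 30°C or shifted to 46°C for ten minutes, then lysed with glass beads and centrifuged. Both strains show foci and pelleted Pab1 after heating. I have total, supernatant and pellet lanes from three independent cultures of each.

Use the blots you have. Crosslinking before lysis matters after mild heat, when proteins can slip out of fragile foci even though Pab1 still pellets. Your heated samples were all at 46°C, which produces granules sturdy enough for native fractionation.

Measure unsaturated Ded1 bands, correct for the share of each fraction loaded, and divide pellet by supernatant. Divide each heated ratio by the same strain's 30°C ratio, then compare these enrichments between strains, treating cultures as replicates. Check the total lanes for differences in Ded1 abundance.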